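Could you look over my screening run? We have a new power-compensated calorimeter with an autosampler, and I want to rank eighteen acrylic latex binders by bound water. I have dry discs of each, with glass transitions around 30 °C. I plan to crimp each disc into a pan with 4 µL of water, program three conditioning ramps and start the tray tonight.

Move the booking to next week. Weigh the discs dry, immerse each in excess deionized water for seven days, and only then seal and scan them. Water needs time to penetrate, whichever calorimeter you use. Dosing the pans tonight could miss up to half the bound water and the entire freezing bound water peak, despite your ramps. Weigh spare discs daily, and if some keep gaining, label the ranking as a seven-day comparison. Faster conditioning is unproven, so check it against week-soaked discs before automating it.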